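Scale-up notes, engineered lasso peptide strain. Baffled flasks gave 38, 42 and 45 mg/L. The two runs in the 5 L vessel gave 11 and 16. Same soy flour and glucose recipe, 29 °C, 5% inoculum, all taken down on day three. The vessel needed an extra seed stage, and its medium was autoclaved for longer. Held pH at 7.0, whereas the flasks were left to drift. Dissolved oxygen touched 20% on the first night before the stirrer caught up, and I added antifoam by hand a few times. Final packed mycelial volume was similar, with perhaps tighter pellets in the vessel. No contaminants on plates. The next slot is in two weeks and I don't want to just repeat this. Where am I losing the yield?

My best bet is the pH hold, since the flasks' drift may trigger production. I can separate the suspects in duplicate flasks before the slot.

1. I'll compare drifting pH with 100 mM MOPS at 7.0, logging both. If buffering cuts yield, the vessel follows the flask profile.
2. I'll test medium given the longer autoclave cycle. If it loses, I'll sterilize glucose separately, which is worth doing anyway.
3. I'll test the extra seed stage and antifoam separately, then use younger seed or less antifoam as indicated.

Sampling through day five, including pellet and foam extracts, will catch delayed or misplaced product. One dip to 20% oxygen is less convincing, though tight pellets could starve inside. If nothing reproduces the loss, I'll run with drifting pH, oxygen above 40%, and side flasks drawn from the inoculated vessel.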